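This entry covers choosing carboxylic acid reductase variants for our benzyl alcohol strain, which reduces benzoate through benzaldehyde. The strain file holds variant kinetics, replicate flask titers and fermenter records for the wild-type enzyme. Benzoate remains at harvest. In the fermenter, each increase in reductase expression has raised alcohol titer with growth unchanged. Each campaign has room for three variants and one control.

The natural first choice is the fastest enzymes, and for this strain it is correct.

1. Read the expression records. A slow variant deserves a vessel when aldehyde might form faster than it is cleared, harming cells and returning to acid. Here, extra reductase gives extra product at fermenter flux with no growth penalty, so the step is short of activity.
2. Discard variants with poor flask growth or clearly reduced titer, because good kinetics cannot rescue an enzyme that fails in cells.
3. Rank the remainder by v = kcat × S/(Km + S) at plausible benzoate concentrations. Consult kcat/Km too, since the concentration inside cells may be low.
4. Book the three fastest alongside wild type, using the same promoter and feed so that differences can be attributed to the enzyme. No vessel needs reserving for a slow variant.
5. Log alcohol, benzoate and biomass during each run to confirm that added speed still improves conversion while growth holds.
6. Repeat the leading run and confirm it in fed-batch before adopting the variant, because a single fermentation can mislead.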